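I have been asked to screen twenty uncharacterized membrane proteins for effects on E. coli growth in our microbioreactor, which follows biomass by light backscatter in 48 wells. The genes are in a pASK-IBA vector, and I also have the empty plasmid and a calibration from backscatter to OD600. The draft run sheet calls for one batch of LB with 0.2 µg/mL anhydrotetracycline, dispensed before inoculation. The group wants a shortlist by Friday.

Premixing inducer is customary, but exposure from inoculation can slow even empty-vector cells, burying real hits under a depressed baseline. Plasmid-free wells would look healthy and give no warning.

I will instead pause the run to dose each culture at a calibrated OD600 of 0.5, giving its twin well solvent, with three independent cultures per plasmid. Hits must lose more doublings on induction than the empty vector does. That density has limited support and may not suit this instrument, so my dosed and undosed empty-vector traces must overlap before I shortlist anything.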